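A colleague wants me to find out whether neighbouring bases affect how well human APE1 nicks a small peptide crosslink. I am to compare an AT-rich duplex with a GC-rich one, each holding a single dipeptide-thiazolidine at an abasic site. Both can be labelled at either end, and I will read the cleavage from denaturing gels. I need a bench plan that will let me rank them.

I can't rank two blank lanes, and I should expect blanks if I rely on standard buffer. There, this kind of adduct withstands even micromolar APE1. Dropping to 0.1 mM MgCl2 and pH 6.8 allows slow incision just 5′ to it. Restoring 10 mM magnesium shuts that down, while restoring pH 7.5 only weakens it. Whether the pattern carries over to these two sequences is something my gels will have to tell me.

Each duplex therefore gets two conditions at 30°C: 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2, and 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2. Both need 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Unequal EDTA carryover would give the duplexes unequal free magnesium, so I'll match and correct for it.

The lesion is heat-labile. Among the ways to anneal it, I'll pick 4°C for ten minutes, using 60 fmol of labelled strand and 200 fmol of complement for each 10 µl.

Next comes a separate enzyme titration for each duplex in low magnesium. At 6 nM DNA, I'll look for a plateau around 10–20 nM. Beyond saturation, extra APE1 adds nothing and extra time does. I'll take samples at 5, 10, 20 and 40 minutes, since a fast opening phase could make one early point misleading.

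After 20% urea-PAGE, I'll plot surviving adduct against time. Counting 5′-labelled product would partly rank the preparations by their AP contamination. For each sequence I need an AP version, an undamaged version, and proof that the adduct holds up both without APE1 and with APE1 plus 10 mM EDTA.

Finally, 3′-labelled versions should give a peptide-carrying fragment above the AP product. If I get only the AP-sized piece, I'll suspect lost peptide or contamination.

I'll rank the sequences on adduct loss at saturating enzyme in low magnesium, counting only incision that the 3′ label confirms.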